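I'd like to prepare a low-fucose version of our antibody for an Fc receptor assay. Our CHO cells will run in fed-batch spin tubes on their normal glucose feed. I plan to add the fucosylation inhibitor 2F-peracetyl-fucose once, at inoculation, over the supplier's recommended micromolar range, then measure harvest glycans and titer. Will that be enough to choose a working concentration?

Yes, a single addition is a sound test here. Boluses can mislead when the supplement is galactose or ordinary L-fucose. Those sugars can show little effect on top of full glucose and still work when they replace a large part of it, although labs differ on this and it needs checking in each line.

Your compound has fucose in its name, but it is an inhibitor that acts at micromolar levels in normally fed cells. It isn't a feed sugar, so there is no reason to remove glucose to make room for it.

Prepare replicate tubes at each planned concentration, along with a vehicle control, and match the solvent content throughout. Feed all tubes identically and follow growth and viability. At harvest, measure titer and the glycan profile. Subtract high-mannose glycans from total afucosylated glycans, so that a change in high mannose isn't mistaken for a change in complex afucosylation.

Go ahead with your one-time additions, and choose the lowest concentration that reduces fucosylation enough at an acceptable titer.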